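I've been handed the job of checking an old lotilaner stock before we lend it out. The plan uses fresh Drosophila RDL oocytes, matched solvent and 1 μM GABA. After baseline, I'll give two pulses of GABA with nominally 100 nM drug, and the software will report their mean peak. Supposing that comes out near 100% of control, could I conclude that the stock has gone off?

I'd be getting one number at the end to represent a period in which the response is changing. If an early effect gives way to something different, that summary can look uneventful. Insect larval feeds are a useful reminder: two can have nearly equal temperatures at harvest even though one overheated days before.

My treated and control values could agree just as deceptively. Averaging adds a problem of its own, because a rise and a fall can cancel. I might throw away a perfectly good stock.

And a rise is what lotilaner gives here, although nobody has established why. On first meeting these receptors alongside low GABA, it pushes the peak to about 130% of control. The second peak is about 70%, so active drug should average roughly 100%.

I'll therefore keep the pulses apart. Each unexposed cell gets five 30-second control pulses at one-minute intervals, then the drug pulses, each normalised to the last control. Separate cells get fipronil, which should inhibit straight away, and the inactive enantiomer, which should stay within about 10% of control. A raised first peak followed by a reduced second one will count as evidence that the stock is active.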